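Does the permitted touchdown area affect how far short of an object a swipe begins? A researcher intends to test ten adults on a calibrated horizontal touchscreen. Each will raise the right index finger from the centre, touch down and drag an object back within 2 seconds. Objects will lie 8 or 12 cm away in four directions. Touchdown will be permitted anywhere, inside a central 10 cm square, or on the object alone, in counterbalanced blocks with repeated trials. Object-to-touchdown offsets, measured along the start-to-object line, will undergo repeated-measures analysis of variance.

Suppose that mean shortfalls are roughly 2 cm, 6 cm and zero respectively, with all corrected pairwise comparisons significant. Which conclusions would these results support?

The results would support the conclusion that the permitted area affects how far short of the object a swipe begins. Shortfall is greatest with the central square, intermediate with free touchdown and about zero when the object must be touched. Each participant serves as their own control, and counterbalancing makes block order an unlikely explanation.

Much of this ordering follows from the rules. Touching the object forces an offset near zero. The square's edges lie 5 cm from the centre, so objects straight beyond them require shortfalls of at least 3 or 7 cm, averaging 5 cm, close to the 6 cm observed. The free condition says most about preference: people who could reach the object choose to land about 2 cm short, although the data do not establish why.

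Might ignoring sideways deviations distort these comparisons? That would matter for a claim about total distance from the object. Here the question concerns falling short, which is exactly the component measured, and a perpendicular deviation of any size leaves it unchanged.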